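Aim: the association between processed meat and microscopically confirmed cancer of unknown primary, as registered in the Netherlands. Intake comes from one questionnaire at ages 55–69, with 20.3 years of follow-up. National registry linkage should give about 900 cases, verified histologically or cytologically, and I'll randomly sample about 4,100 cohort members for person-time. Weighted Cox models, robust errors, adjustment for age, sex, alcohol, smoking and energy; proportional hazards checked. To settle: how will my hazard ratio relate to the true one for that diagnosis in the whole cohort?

The hazard ratio should match the whole-cohort value for this diagnosis, apart from sampling error. There is no reason to expect the design to push it materially up or down.

Sampling: all registered cases are included, and the random subcohort represents the exposure and person-time of the cohort from which they arose. Weighting corrects for the overrepresentation of cases, and robust errors allow for the sampling. National linkage should identify cases about equally well at every level of intake.

Case definition: might patients diagnosed by cytology alone have had a less thorough search, so that some had a primary that could have been found? Some probably did. That would matter if the target were cancers whose origin stays hidden after exhaustive investigation. Here the target is microscopically confirmed cancer of unknown primary as registered in the Netherlands, and cytologically verified patients belong to that group by definition. They would count as cases in a whole-cohort analysis too, so they create no gap between the two figures. They stay in, as dropping them would change the outcome and lose precision.

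Precision: for a comparison of two equally sized intake groups, the standard error of the log hazard ratio is roughly 0.074 before adjustment, against about 0.067 with the full cohort. Sampling therefore widens the interval by only about a tenth. An estimate of 1.30 would have a 95% interval of roughly 1.12 to 1.50, and comparisons between extreme quartiles would be less precise.

Reporting: the exposure is intake as reported at baseline, so any association with actual long-term intake is probably somewhat stronger. If proportional hazards holds, one ratio summarises the 20.3 years. Report it as the cohort's adjusted association between baseline processed meat intake and registered, microscopically confirmed cancer of unknown primary.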